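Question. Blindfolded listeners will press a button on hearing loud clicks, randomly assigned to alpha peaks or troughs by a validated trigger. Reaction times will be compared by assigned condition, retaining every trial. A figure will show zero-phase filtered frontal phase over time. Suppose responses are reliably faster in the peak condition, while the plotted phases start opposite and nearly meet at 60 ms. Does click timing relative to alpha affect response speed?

Model answer. The figure uses a filter that mixes each moment with its aftermath, so a shared response can make distinct conditions appear similar. With loud clicks, accurate onset opposition can dwindle to around 40° by 60 ms, probably through backward spread of evoked activity. That may well be happening here, and it doesn't indicate a faulty trigger.

To distort the behavioural comparison, however, those angles would have to label, select or weight trials. The labels come from random assignment, all trials count, and the outcome comes from a button. No refiltering could change any of them.

Compare reaction times within listeners as planned, and conclude that click timing relative to alpha at onset affects response speed.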